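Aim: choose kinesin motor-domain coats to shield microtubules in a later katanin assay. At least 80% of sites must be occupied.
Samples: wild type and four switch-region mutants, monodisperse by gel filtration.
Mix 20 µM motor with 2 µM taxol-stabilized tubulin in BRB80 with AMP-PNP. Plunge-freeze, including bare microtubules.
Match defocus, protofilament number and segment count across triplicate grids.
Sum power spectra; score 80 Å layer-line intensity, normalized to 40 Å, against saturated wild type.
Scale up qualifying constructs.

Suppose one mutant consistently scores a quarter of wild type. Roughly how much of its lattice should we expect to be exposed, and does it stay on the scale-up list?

One motor per tubulin dimer adds density repeating every 80 Å. Layer-line amplitude follows the ordered part of that density, and intensity follows its square. A quarter of the wild-type intensity therefore suggests about half occupancy, provided that motors bind randomly and sit as rigidly as wild type. If they instead segregate onto fully coated and bare microtubules, summed power scales linearly, and about three quarters could be exposed.

Both estimates depend on what the preparation does to the mutant. Gel filtration argues against aggregation, while matched imaging and triplicate grids make defocus, lattice type and sampling unlikely explanations. Taxol and BRB80 are common to all samples. Motors also contribute at 40 Å, so normalization makes the conversion approximate. Depletion is negligible, since at least 18 µM motor remains free. At that concentration, 80% occupancy needs only a dissociation constant below about 4.6 µM, whereas half occupancy implies about 19 µM, a large though possible loss of affinity.

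AMP-PNP does more than hold the motor on the lattice. In wild type, it also locks the head into a uniform orientation, acting through the very switch regions that have been mutated. A mutant may remain attached yet rock or adopt several orientations. Freezing preserves that variety, and disordered mass contributes less to the layer line. A fully occupied lattice with half the coherent amplitude would give the same score as a half-empty one, reproducibly, and neither the bare nor the wild-type control distinguishes them.

The exposed fraction consequently cannot be read from this score: it could range from almost none to roughly three quarters. The mutant should stay on the list provisionally, with scale-up awaiting one co-sedimentation assay at the same concentrations and nucleotide conditions. Quantify motor per pelleted tubulin dimer against wild type, subtracting a motor-only blank. If occupancy reaches 80%, scale it up; if it falls short, remove it.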